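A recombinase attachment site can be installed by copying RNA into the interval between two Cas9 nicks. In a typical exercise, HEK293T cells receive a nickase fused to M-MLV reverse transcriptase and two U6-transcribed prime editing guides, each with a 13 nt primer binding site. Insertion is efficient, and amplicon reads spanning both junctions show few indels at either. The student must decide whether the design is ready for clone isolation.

Short binding sites threaten accuracy when LINE-1 ORF2p copies a polyadenylated template, because that enzyme apparently starts the first strand on the tail. Sites near 30 nt help in that system. Here the enzyme is M-MLV reverse transcriptase, and the U6 transcripts have no poly(A) tail to compete for priming. Ordinary prime editing practice therefore applies, and 13 nt is a sensible length. The student should accept the low indel counts, keep the design, isolate clones and confirm each by sequencing across the edit.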